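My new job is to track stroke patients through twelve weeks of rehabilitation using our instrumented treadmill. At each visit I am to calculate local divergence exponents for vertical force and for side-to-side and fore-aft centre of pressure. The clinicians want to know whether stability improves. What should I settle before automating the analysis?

My first instinct is one stride for everything. But healthy treadmill walkers' curves bend at different times: around 0.5–0.75 stride for vertical force, 1.5–2 for side-to-side centre of pressure, and later fore-aft. That window would measure different phases, and patients may differ again. Fitting 10–90% of the maximum is feasible, though it may be no more reliable. I will plot several patients' curves to their plateaus first. Unless one window stays inside every rapid rise with steady slopes, I will choose windows per signal and report recovery under both approaches.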